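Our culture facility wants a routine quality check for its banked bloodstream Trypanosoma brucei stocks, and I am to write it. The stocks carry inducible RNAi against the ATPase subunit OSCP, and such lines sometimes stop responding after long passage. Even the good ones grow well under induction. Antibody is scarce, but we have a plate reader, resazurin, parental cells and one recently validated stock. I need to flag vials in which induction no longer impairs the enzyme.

The check has to separate a working knockdown from a failed one by a wide margin. Growth and TMRE will not do that, since both can survive the loss of over nine tenths of a subunit. Oligomycin offers only about a twofold difference, uncomfortably close to plate variation. My better prospect is carboxyatractyloside, which stops the ADP/ATP carrier from delivering substrate and can open a gap of tenfold or more. Cells with few complexes probably cope badly with rationed ATP, though the mechanism is unproven.

1. I will try both compounds on the validated stock and parental cells, with and without inducer. The published basis is narrow, so our own separation relative to scatter decides, however potent either drug is.
2. Before ordering in bulk, I will check price and solubility. Intact cells may require millimolar carboxyatractyloside, although 1 µM works after permeabilization.
3. I will induce for roughly four days to deplete existing complexes, adjusting this from growth curves and an initial immunoblot. Any culture that stops growing needs prompt, direct examination instead.
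4. Each vial's induced and uninduced cultures will share a plate, each with its own untreated wells. Nine or ten threefold-spaced doses will descend from a maximum chosen in the pilot.
5. From the resazurin curves I will calculate EC50(uninduced)/EC50(induced). If uninduced cells never reach half inhibition, I will record the ratio as greater than the top dose divided by the induced EC50.
6. Parental log ratios will define the range expected from no response. I will flag vials within it.
7. Before releasing a master stock, I will confirm monomer and dimer loss by blue native immunoblot, blot for the carrier, and measure ATP-driven polarization with safranin O in permeabilized cells. Carrier or supply problems could otherwise pass my check.

The certificate will report sensitization without converting it into a percentage of enzyme lost.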